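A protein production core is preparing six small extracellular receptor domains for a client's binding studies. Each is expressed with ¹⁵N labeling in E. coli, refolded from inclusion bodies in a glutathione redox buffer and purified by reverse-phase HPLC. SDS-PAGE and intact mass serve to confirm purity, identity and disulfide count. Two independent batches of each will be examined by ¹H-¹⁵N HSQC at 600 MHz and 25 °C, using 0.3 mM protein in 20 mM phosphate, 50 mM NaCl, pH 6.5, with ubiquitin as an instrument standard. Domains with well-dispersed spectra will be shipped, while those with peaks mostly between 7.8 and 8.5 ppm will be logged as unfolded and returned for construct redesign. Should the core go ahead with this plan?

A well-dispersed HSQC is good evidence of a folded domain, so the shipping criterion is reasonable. Rejection needs more care, because it rests on peaks being absent. What besides unfolding could remove the dispersed ones? They come from the rigid core, which tumbles with the whole particle, so aggregation broadens them first. Flexible residues keep moving and stay visible between 7.8 and 8.5 ppm. Refolded domains at 0.3 mM could plausibly associate, and neither SDS-PAGE nor intact mass would normally reveal it. A second batch would probably behave the same way.

The core should ship the dispersed samples and log the clustered ones as unresolved. For those, it should compare the number of backbone peaks with the number expected and run size exclusion in the NMR buffer. Missing peaks or oversized particles would call for a much longer HSQC on diluted protein, with a mild detergent such as CHAPS if dilution is insufficient. A domain that gains dispersion is probably folded and worth keeping. Redesign should be considered only when a monomeric sample shows nearly all its peaks and they are still crowded together.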